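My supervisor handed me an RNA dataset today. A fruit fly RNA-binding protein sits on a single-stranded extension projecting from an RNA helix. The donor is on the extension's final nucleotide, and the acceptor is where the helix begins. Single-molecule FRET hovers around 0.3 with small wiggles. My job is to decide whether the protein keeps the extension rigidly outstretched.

I cannot decide that from one vantage point. If the final nucleotide lands farther along the helix, or behind it, a substantial loop might register as only a wiggle. I will order versions with the acceptor roughly four and eight pairs inward, keep the donor unchanged, and image them alongside the original. For each, I will establish free and bound levels and search single traces for larger jumps. These spacings come from DNA, so I must find the best RNA position by testing. Meanwhile, I will leave looping open.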